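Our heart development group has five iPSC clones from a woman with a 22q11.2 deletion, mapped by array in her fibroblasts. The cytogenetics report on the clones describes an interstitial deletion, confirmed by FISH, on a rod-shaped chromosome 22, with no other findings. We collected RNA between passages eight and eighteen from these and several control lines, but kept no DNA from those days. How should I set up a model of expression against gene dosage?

You can build the dosage variable directly from her fibroblast array. The lack of same-day DNA would matter if the deletion were on a ring chromosome. Replicated rings can interlock or become dicentric, leaving each clone with its own losses and gains within a few passages, and donor labels would then be only provisional. Your report describes an internal deletion on a rod-shaped chromosome, which is ordinarily passed on unchanged.

Start by converting the breakpoints to the genome build used for your RNA alignment. In all five clones, code genes fully inside the deletion as one copy and other chromosome 22 genes as two. Code both sets as two in controls. Leave out genes that straddle a boundary or map ambiguously within the local repeats.

Next, fit your usual count model, accounting for batch and for the clones' shared donor. Expression proportional to dosage would give a log2 fold change near −1 inside the interval. Keep up your regular checks for culture-acquired changes, but there is no need to repeat the harvests.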